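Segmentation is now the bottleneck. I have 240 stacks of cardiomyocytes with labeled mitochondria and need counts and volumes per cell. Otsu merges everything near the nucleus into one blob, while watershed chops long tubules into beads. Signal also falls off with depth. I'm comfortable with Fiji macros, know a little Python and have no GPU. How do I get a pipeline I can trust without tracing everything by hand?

I'd use ilastik pixel classification followed by connected components, with no watershed on the mitochondria. It runs on a CPU, learns from sparse brush strokes, and uses edges and texture to find gaps that Otsu misses.

- Set aside about 12 stacks for training and six for validation, spanning conditions and imaging days. Check voxel sizes first.
- Correct depth loss with an exponential fit to mitochondrial intensity against z. Avoid matching histograms slice by slice, which turns empty slices into noise. Deconvolve if you can, or subtract background with a radius comfortably larger than a mitochondrion's width.
- Train on 3D features at scales of roughly 0.7 to 3.5 pixels. Label mitochondria and background at every depth, concentrating on narrow perinuclear gaps and dim stretches of tubule.
- Export probabilities in batch, threshold at about 0.5, and label in 3D with MorphoLibJ. Use 6-connectivity to limit corner merges, and one minimum volume throughout.
- Make cell masks separately. For well-separated cells, an outline on a projection is usually enough. Exclude cells cut off by the stack boundaries.

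For validation, hand-correct about 20 small crops from the held-out stacks, blind to condition, covering perinuclear, peripheral, shallow and deep regions. Compare volumes and count splits and merges separately, because good overlap can hide bad counts. The errors should be well below your expected effect and similar between conditions. Then freeze the settings, run overnight and inspect an overlay for every stack. Repeating at thresholds of 0.4 and 0.6 is a cheap check that your conclusion holds.

Some perinuclear mitochondria are closer together than a confocal can resolve, especially in adult cells, and no algorithm will count those reliably. Make mitochondrial volume per cell volume your main measure, call the counts connected objects, and report the perinuclear region separately.

If your cells have mostly sparse tubules, MitoGraph is a good alternative and also gives network length. For statistics, treat the animal or culture as the replicate.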